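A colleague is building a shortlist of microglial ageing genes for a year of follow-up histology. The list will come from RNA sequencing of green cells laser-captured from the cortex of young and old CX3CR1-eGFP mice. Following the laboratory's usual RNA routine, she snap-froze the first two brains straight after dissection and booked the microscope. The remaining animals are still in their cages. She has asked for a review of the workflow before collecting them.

A shortlist rushed from this workflow could describe only the few microglia bright enough to find. Soluble eGFP usually gives little signal in plain frozen sections, so pools may be small or unrepresentative. Adding paraformaldehyde would trade that difficulty for reduced RNA recovery and quality.

She should change how the remaining brains are preserved. Each mouse needs 20 ml of PBS and then 20 ml of 20% sucrose in PBS by perfusion, with no fixative. Each brain then needs a cold overnight immersion in 30% sucrose in PBS before freezing. This keeps strongly labelled cells distinguishable after ethanol and xylene and is compatible with RNA integrity numbers over 8. Support comes from just one laboratory, so she should verify both properties on an initial dried slide.

The benefit does not extend to the two brains already frozen, which should stay out of the age comparison.

Before ranking genes, she should look for roughly tenfold enrichment of housekeeping-normalized microglial markers over whole tissue. Neighbouring processes get captured too, so leading candidates need in situ hybridization.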